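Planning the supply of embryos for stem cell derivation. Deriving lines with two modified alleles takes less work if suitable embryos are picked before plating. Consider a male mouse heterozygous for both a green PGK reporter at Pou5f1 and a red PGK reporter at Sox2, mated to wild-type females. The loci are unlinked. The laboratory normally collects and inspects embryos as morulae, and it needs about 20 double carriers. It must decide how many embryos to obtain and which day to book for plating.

Schedule selection after the later of the two host genes has turned on strongly, which here means about E4.5. It is tempting to expect both colours together because both cassettes use PGK. However, onset can follow the locus, coming around the 8-cell stage at Pou5f1 and only in blastocysts at Sox2. Collecting more morulae will not make up for a colour that has yet to appear.

First, assign each reporter a provisional onset from its host's strong zygotic transcription, leaving aside maternal and trace RNA.

Second, calculate each visible fraction as p = t × d. The transmission probability t is 0.5. The proportion of carriers detectable, d, is near zero before onset, intermediate during the transition and near one afterwards.

Third, combine the colours. The fractions are pG(1 − pR) for green alone, pR(1 − pG) for red alone, pG × pR for both and (1 − pG)(1 − pR) for neither. Morulae should be roughly half green and half dark, even though a quarter carry both alleles. After both onsets, each class approaches a quarter. Obtaining 20 double carriers therefore takes 80 embryos on average, plus a margin for chance and culture losses.

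Fourth, measure d by imaging individual embryos over time beside noncarriers and genotyping them afterwards. Book plating for the earliest stage at which both colours separate cleanly. Green morulae can be set aside earlier and rescored for red.

Finally, verify that each colour marks about half of an unselected batch, since a deficit suggests that carriers are being discarded. Where a cassette marks a knockout, immunostain samples of both pools for the target protein.

These timings are starting predictions, drawn qualitatively from two loci with different cassettes and fluorophores. They say nothing about spatial pattern and are not established for CAG, safe harbours or random transgenes. Reversing the cross may also introduce maternally deposited fluorescence.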